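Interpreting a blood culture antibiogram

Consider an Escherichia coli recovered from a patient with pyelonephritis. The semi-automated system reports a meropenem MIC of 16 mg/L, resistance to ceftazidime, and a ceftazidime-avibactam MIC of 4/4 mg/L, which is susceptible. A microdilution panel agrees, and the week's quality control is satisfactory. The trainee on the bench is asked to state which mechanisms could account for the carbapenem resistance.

This pattern ranks the candidates without removing any. KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss come first. Metallo-β-lactamases (MBLs) remain possible because they are zinc enzymes, and the media used by both methods can be too poor in zinc to reveal resistance. Susceptible carriers are absent from some collections and a sizeable minority in others.

**Identify the enzyme.** This step matters most, in any species. Use PCR or a lateral flow device that detects NDM, VIM and IMP before ceftazidime-avibactam is given. On finding an MBL, advise the treating doctors that the susceptible reading cannot be relied on.

**Establish that it works.** A truncated gene can give a positive PCR. In the EDTA-modified carbapenem inactivation test, an active MBL destroys meropenem, and 5 mM EDTA restores at least 5 mm of zone diameter, unless a serine carbapenemase conceals the effect.

**Examine zinc last.** For active enzymes, compare replicate MICs in plain medium and with several zinc sulfate additions between 0.07 and 0.17 mM, including growth controls and control strains. Resistance often appears, though not always. This procedure rests on few isolates and is unvalidated for patient reports.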